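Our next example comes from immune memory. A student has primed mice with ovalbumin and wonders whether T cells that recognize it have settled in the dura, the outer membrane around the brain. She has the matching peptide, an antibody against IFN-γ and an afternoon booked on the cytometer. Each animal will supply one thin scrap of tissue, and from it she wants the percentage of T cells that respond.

She should give the peptide to the whole dura and digest afterwards. Making a suspension first is customary, but dural cells stimulated that way reportedly survive much worse, and she has few to spare. So she perfuses, incubates each intact dura with about 1 µg/mL peptide and brefeldin A for four hours at 37°C, then digests and stains. Unprimed mice and no-peptide wells provide her controls. The survival benefit is one laboratory's unquantified observation, so she should first compare live cell counts with both orders.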